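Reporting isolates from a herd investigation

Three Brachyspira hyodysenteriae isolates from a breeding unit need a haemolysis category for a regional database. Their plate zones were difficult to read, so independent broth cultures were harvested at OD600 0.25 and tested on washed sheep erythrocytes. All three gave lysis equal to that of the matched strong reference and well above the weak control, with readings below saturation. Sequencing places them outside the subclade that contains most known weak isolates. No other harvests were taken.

Record all three as strongly haemolytic. A single early harvest misleads when it gives a low result, since certain strains show their full activity only in denser culture. An apparently weak isolate therefore needs retesting near OD600 0.55, particularly if it lies outside the usual weak lineage. These isolates already equal the strong reference at 0.25, so there is no shortfall for further growth to close. The ordinary matched comparison has demonstrated their capacity, and the entries can be made from the existing measurements without another harvest.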